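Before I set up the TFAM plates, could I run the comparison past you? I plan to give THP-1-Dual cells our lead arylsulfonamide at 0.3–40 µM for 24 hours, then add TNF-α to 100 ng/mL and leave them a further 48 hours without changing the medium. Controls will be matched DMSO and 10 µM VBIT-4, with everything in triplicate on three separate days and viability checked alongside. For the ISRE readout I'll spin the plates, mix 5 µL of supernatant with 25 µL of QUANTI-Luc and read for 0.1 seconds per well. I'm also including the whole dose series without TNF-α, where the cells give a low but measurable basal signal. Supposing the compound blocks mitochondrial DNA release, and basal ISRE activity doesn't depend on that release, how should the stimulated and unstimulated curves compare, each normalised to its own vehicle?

Let me work through what feeds each signal. Prolonged TNF-α can release mitochondrial DNA, which activates cGAS–STING and drives the ISRE reporter. Your compound is there a day beforehand and stays throughout, so it should cut that induced component. Without TNF-α, on your assumption, it has nothing to block.

I do wonder about compound travelling with the supernatant into the luciferase reaction. Five microlitres in 30 is a sixfold dilution, leaving at most about 7 µM, which could matter if it happened to inhibit Lucia or quench its light. But we have no particular reason to expect that, and your unstimulated wells carry the same concentrations into the same reaction. Direct interference would reduce both signals by a similar fraction, and since your basal signal is measurable, you would see it. It could not produce a fall confined to the stimulated wells, so the design already covers it, and the viability readings cover cell loss.

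I would go ahead as planned. The stimulated curve should fall with dose from 100%, heading the same way as VBIT-4 and, if the block becomes complete, levelling off at the share of signal that is independent of mitochondrial DNA. With a fivefold induction, for example, that floor would be roughly 20% or somewhat higher. The unstimulated curve should stay flat near 100% across the non-toxic doses, so the two will separate as the concentration rises.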